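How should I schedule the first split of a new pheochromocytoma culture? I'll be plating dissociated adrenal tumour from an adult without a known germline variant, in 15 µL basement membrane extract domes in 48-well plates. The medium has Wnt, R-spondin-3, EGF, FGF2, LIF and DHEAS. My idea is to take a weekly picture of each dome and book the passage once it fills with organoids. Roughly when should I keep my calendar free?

Allow five to nine weeks, but don't wait for a full dome. Expect organoids to emerge outside it from around two weeks or later, while cells inside often contract into one dense cluster. Dome pictures could make a growing culture look stalled.

Scan wall to wall at 4× weekly, counting organoids and clusters separately, and time the split from those scans. Feed gently from a clear spot, checking the spent medium for organoids. On passage day, save the medium, rinse the floor, then dissolve the dome, and carry both organoids and clusters forward.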